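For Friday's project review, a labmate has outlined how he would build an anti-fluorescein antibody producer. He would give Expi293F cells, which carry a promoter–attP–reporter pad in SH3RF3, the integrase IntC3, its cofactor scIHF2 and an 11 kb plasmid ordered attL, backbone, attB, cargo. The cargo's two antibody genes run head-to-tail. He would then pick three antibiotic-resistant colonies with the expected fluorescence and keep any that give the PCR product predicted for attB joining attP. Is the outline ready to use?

The outline needs a different map and a wider screen. The att sites are DNA elements that the integrase joins, and although attB is attP's natural partner, this host, protein pair and donor design give selected, targeted clones that mostly carry the entire plasmid inserted through attL. His assay would discard them.

1. Open the donor at attL on paper. The main product is pad promoter–attP–backbone–attB–cargo–attL–pad reporter. Beside it, draw whole-plasmid insertion through attB and insertion of a circle that has lost its backbone.

2. Test the selected pool before picking colonies. Pair a pad promoter primer with a backbone primer for the attL route, and with a primer at the start of the cargo for the attB route. Include parental cells as the negative control and an attB-only integrant as the attB positive control. Measure and sequence the products, because the cargo reaction could also span a retained backbone.

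3. Let the pool determine the clone screen. With attL junctions alone, work from the main map, remembering that an inserted backbone-only circle could give that band too. With attB junctions alone, use the attB drawings and test for backbone. With both, type every clone both ways. With neither, examine the primers, integrase activity and random insertion.

4. Pick well over three colonies. In this system, roughly two in three resistant colonies with the right fluorescence are not targeted. For several candidates, sequence both junctions and confirm the internal order by PCR. Check copy number on a Southern blot with 20 μg of DNA, using a fragment that reaches into the flanking genome.

If he specifically wants attB insertion, he should omit attL, accepting that the backbone still enters. If he needs a backbone-free locus and the clones retain backbone, Cre or Flp excision is the first option to try. It is unproven here, needs flanking recognition sites built in beforehand, and requires confirmation of removal in each clone.

For simple antibody production, he should keep his donor and proceed with the four steps.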